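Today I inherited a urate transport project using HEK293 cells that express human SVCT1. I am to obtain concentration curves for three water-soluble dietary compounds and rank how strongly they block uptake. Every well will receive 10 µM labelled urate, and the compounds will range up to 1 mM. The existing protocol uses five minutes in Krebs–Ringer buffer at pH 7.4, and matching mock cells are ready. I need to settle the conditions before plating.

Does anything here call for changing the buffer? With SVCT1, trouble arises when urate itself has to reach millimolar concentrations for a saturation curve, because so much is hard to dissolve at neutral pH. One can then verify and use pH 10, where five-minute urate uptake is about the same despite dianion formation.

My urate stays at 10 µM in every well, far below its solubility limit. Only the inhibitors increase, and they are soluble. I also want their effects under physiological conditions, and alkali could change their charge or stability. I will keep the protocol at pH 7.4.

1. I will confirm that five minutes falls within the linear part of uptake in this batch of cells.
2. I will prepare about eight dilutions of each compound and a vehicle control, keeping sodium constant and checking that the strongest solutions are still at pH 7.4.
3. I will run SVCT1 and mock wells at every dilution, stop with ice-cold washes, and measure counts and protein. Parallel wells will show whether the top doses damage cells.
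4. I will calculate clearance as cellular counts per milligram per minute divided by counts per microlitre of medium, then subtract the matching mock clearance.
5. I will express each result as a percentage of vehicle and fit remaining activity = 100/(1 + (I/IC50)^h), where I is inhibitor concentration and h is the slope coefficient.
6. I will repeat on independent days and rank the IC50 values with their confidence intervals. If a compound never halves uptake, I will report its IC50 as above 1 mM.

This ranking does not require a urate Km, so I have no reason to prepare concentrated urate in the assay buffer. I can plate the cells as planned.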